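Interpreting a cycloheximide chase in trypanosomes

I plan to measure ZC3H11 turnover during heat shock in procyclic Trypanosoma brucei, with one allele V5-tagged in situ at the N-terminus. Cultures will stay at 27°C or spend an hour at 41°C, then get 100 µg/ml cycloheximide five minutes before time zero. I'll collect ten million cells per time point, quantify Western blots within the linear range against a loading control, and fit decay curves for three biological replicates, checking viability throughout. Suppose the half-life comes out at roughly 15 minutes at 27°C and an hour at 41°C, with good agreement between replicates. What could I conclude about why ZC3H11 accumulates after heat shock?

The obvious reading is that ZC3H11 is degraded about four times more slowly at 41°C, and that this contributes to its accumulation. With synthesis blocked, the decay curves measure loss of existing protein, and the rate constant falls from about 0.046 to 0.012 per minute.

Could the V5 tag be responsible? An N-terminal tag can alter a degradation signal, so the native half-lives might differ somewhat from these. However, the same tagged protein is measured at both temperatures, and a general effect on stability would push both values the same way. To overturn the conclusion, this short epitope would have to create a fourfold temperature response that the native protein lacks. Nothing here suggests that. The tagged protein is expressed from its own locus, and its 15-minute half-life at 27°C shows that it is still efficiently recognized and destroyed. The tag is therefore no good reason to doubt the comparison.

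The numbers also tell you how much accumulation slower turnover can explain. At a constant synthesis rate, steady-state abundance is proportional to half-life, so the protein would eventually rise about fourfold. It would approach that level with the new one-hour half-life, reaching roughly 2.5-fold after one hour and a little over threefold after two, assuming that stabilization begins promptly. You can compare this with your time-zero samples run on the same blot. A rise of two- to threefold would need no other explanation, while a much larger one would point to increased synthesis as well.

The straightforward reading holds. Heat shock stabilizes ZC3H11 roughly fourfold, and reduced degradation is at least part of the reason it accumulates.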